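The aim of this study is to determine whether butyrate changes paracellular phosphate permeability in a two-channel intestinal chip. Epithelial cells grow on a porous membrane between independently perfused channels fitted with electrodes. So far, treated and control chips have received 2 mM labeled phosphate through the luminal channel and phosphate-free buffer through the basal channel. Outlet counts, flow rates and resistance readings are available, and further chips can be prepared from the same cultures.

The primary analysis will compare transport in both directions within each treatment. Absorption alone cannot answer the question, because a weakly expressed carrier at saturation may still move more phosphate than diffusion does. A change in that carrier would then be misread as a barrier effect.

1. Matched chips will receive phosphate and tracer either luminally (Jab) or basally (Jba), at C = 2 mM with a phosphate-free receiver. Flow, pressure and pH will be matched, and voltage held at zero.

2. Steady flux will be calculated as receiver outlet concentration times flow, divided by membrane area. We will verify that donor depletion and receiver buildup are negligible. Steady output will not count as evidence of diffusion.

3. We will report Jab/Jba with a 95% confidence interval across independent cultures. A wide interval that includes one will be considered inconclusive.

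4. The primary endpoint will be P ≈ Jba/C, compared between treatments within cultures. Any excess Jab − Jba will estimate active flux. Existing runs without a reverse partner will yield only apparent total permeability.

5. Assuming saturation, we will take that excess as Vmax and repeat both directions at no less than 9·Vmax/P, where the active share should be about 10% or lower. We will confirm symmetry there and watch for precipitation and osmotic or electrical gradients. Runs at 0.1 mM will probe the active route.

6. As a cross-check, each channel will receive low-NaCl and then high-phosphate solution. Potentials corrected for liquid junctions will give permeability ratios through the Goldman–Hodgkin–Katz equation, and resistance will supply the absolute scale.

The supporting directional evidence is sparse and comes from mouse jejunum, so no active fraction will be assumed for these chips. Secretion or leaks at the membrane border would inflate P. We will name no carrier without inhibition or knockout, and will not infer the passive share in vivo from high-concentration runs.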